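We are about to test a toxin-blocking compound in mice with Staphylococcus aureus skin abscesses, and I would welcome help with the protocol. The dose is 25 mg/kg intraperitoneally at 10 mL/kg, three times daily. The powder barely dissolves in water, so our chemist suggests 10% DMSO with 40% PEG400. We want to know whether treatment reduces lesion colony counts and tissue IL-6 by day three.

Going straight ahead could credit the compound with the solvent's benefit, or miss a real effect. DMSO and PEG400 can suppress bacteria and inflammation, even when injected far from a lesion. Untreated controls then exaggerate the drug's benefit, while vehicle controls may have too little disease left to reveal it. The animal evidence comes from one frequently dosed Pseudomonas model, so check what happens with your staphylococcus.

Begin without either solvent. You need 25 mg/kg divided by 10 mL/kg, or 2.5 mg/mL. Stir dry compound into 10–20% w/v 2-hydroxypropyl-β-cyclodextrin in sterile water. Check pH and tonicity, sterile-filter once clear, and assay concentration and stability. If it will not dissolve, try a carboxymethylcellulose suspension, never intravenously.

Next, grow your strain with each excipient, the complete vehicle and medium alone, keeping nutrients equal and watching for slower growth. Most importantly, pilot the vehicle against equal-volume saline in infected mice, using your route, schedule and readouts. Proceed only if any shift is small beside the expected drug effect, and retain both control groups.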